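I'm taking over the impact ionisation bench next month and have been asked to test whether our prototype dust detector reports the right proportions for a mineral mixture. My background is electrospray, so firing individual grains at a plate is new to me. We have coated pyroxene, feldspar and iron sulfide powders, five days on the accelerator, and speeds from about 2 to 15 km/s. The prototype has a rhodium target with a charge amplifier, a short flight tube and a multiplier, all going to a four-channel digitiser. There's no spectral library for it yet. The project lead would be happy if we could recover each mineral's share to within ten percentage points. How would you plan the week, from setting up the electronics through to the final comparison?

I'd spend most of the week building a library from the pure minerals, then test on blind mixtures of those recorded events. Powders charge and launch differently, so a weighed blend won't tell you what reached the target.

On day one, record target charge, the multiplier at high and low gain, and the beamline charge pickup. Trigger from the beamline if possible, so weak impacts still count. Start near 500 MS/s, with enough record before impact to show baseline and after it to pass mass 250. Calibrate on sodium, potassium and rhodium.

On days two to four, run one mineral daily, cleaning the source between them and keeping settings fixed. Aim for 200 impacts each at 2 to 5, 5 to 10 and 10 to 15 km/s, although fast grains will be scarce. Unlike electrospray, spectra vary greatly between shots, and slow impacts may show little beyond alkalis and coating.

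Use day five for repeats and a physical blend as a rough check. Match normalised peak areas within each speed band, allowing an unclassified category. If the prototype will ever start recording on an ion's arrival at the multiplier, it could lose that line and everything lighter, so crop copies of your spectra accordingly and check that no mineral drops out more than the others.

Finally, have a colleague assemble mixtures from runs withheld from the library. About 400 grains gives five-point counting uncertainty at 95% confidence. Correct for each mineral's missed and misidentified impacts, then report shares by number and the speeds over which you meet the target.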